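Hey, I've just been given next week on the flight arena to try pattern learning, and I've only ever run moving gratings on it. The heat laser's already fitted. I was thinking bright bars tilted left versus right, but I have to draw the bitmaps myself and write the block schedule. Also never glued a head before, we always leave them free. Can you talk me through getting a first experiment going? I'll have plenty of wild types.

Tilted bars are a good first choice. The big change is closed loop, where the fly's steering moves the pattern, so spend day one getting flies to hold a single dark vertical stripe on a bright ground in front.

- Draw four bars centered 90 degrees apart, alternating between plus and minus 45 degrees, each about 40 degrees long and 10 wide. Mirror one bitmap so that brightness and height match. Put their centers about 20 degrees above eye level (a height of 0.36 times the arena radius), since on black, patterns at or below eye level can give little memory. For tilted bars that's only a starting guess, so keep the height adjustable. Make a dark on bright version too, slightly below eye level, since that's the classic contrast and your fallback.

- Use flies about three to five days old, mounted the day before. Chill them briefly, attach the tether, and bridge head to thorax with a tiny drop of UV glue. Leave the head as it naturally lies, without pushing it back, and keep glue off the eyes, ocelli and antennae. House them singly with sugar and water, or allow an hour or two of recovery if your pins require same day mounting. Practice on 20 spares first. In the rig, angle the tether so the head is level, since tipping it up lowers the bars in the fly's view.

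- Schedule nine blocks of two minutes: two pretest, two training, one test, two training and two test. During training, heat comes on whenever the fly faces a 90 degree quadrant centered on the punished tilt. Punish each tilt in half the flies, and randomize pattern position before tests.

- Set the laser on spare flies, starting low and increasing until they leave the hot quadrant within a few seconds but keep flying. Wear the correct goggles for alignment, and confirm that it switches off during tests.

Score each block as safe time minus punished time, divided by total time. Training scores around 0.5 or higher and a first final test around 0.2 to 0.4 would be good. Collect 20 to 30 flies and compare against their pretests, since individuals vary enormously.

If training avoidance is poor, check laser aim, power and closed loop gain. If they avoid well but don't remember, check head posture and shift the bar height in 10 degree steps with fresh flies, then try the reversed contrast, followed by upright versus inverted Ts.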